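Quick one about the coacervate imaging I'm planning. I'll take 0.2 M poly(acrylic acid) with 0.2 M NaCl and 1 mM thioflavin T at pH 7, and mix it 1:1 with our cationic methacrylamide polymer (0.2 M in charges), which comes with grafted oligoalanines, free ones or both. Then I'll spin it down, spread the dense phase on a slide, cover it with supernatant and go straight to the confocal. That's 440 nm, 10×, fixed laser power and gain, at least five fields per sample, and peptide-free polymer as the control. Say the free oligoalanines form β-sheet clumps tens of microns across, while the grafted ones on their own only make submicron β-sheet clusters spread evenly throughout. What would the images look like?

The first consideration is that thioflavin T responds to more than β-sheets. It is cationic, can associate with poly(acrylic acid), and brightens when a viscous environment restricts its rotation, so even peptide-free coacervate should glow. To hide the clumps, that background would have to approach their brightness. This is unlikely, because the dense phase remains water-rich and the polycation competes for carboxylates, whereas packed β-sheets concentrate sites that hold the dye rigidly. Background matters more for a modest, diffuse increase, and the peptide-free control provides the appropriate comparison.

The dye concentration is also high, at 0.5 mM after mixing, which raises the possibility of attenuated excitation. A rough estimate is an absorbance of 0.01 to 0.02 per 10 μm, or more if the dye concentrates in the dense phase. That could dim deep planes, but it should not erase local contrast in a thin spread imaged at a consistent depth near the glass.

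Resolution then determines the appearance. A typical 10× objective resolves roughly a micron laterally, with an optical section roughly ten microns or more thick. Clumps tens of microns across span many pixels, while numerous, evenly dispersed submicron clusters average together within each focal volume.

The free-oligoalanine sample should therefore show distinct bright, irregular patches against a dimmer coacervate. The grafted-only sample should show smooth or faintly grainy fluorescence, probably brighter than the control but without resolved clumps. The control should be uniform and comparatively dim. With both forms present, bright patches should appear on a diffuse background if the free peptide still clumps, while smaller or absent patches would suggest that the grafts disperse it. A featureless grafted image would indicate an absence of large aggregates and would be fully consistent with the submicron β-sheet clusters.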